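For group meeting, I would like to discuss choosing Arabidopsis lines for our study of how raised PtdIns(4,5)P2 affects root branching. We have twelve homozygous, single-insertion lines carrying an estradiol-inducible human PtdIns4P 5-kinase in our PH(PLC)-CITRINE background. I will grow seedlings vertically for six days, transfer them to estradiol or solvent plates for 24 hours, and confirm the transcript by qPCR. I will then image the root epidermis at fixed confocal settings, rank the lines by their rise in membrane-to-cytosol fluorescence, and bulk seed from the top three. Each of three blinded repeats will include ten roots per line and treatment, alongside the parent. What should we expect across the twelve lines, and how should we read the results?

We should expect a spread of induction, since each insertion sits in different chromatin, with perhaps a few silent or leaky lines. The solvent plates, parent and qPCR should expose those, and the parent also controls for estradiol itself. Blinding and three repeats ought to contain imaging noise, while a ratio removes much of the variation in reporter brightness.

What worries us more is whether that ratio keeps rising with the lipid. The PLC PH domain binds soluble Ins(1,4,5)P3 as well as PtdIns(4,5)P2. A highly active human kinase running for 24 hours could feed the plant's phospholipase C enough substrate to raise the soluble competitor and draw the reporter off the membrane. Any lipid made on internal membranes would likewise count as cytosolic signal. Even without those effects, the ratio will level off once most of the reporter is bound. We cannot be sure how strong the competition will be, because plants metabolise inositol phosphates quickly, but the direction of the error matters: our strongest lines could look ordinary or even negative.

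We might therefore see the ratio rise across weak and moderate lines, then flatten or fall among the highest expressers. Repeats would faithfully reproduce that pattern, and qPCR could flag the mismatch without telling us whether the kinase was inactive or the reporter misleading. A clear rise is encouraging, but a flat response with abundant transcript is no reason to discard a line.

So we will keep the imaging, but base the selection on a direct lipid measurement. Before bulking, we will label roots from all twelve lines and the parent with radioactive phosphate after the same estradiol or solvent treatment, and quantify PtdInsP2 relative to total phospholipid by thin-layer chromatography. The three lines with the largest reproducible increase and a parent-like uninduced level go forward, wherever their fluorescence ranks them.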